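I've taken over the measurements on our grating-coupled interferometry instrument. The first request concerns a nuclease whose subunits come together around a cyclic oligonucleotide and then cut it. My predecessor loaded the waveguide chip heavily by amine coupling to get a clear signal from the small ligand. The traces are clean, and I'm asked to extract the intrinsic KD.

This sensor registers departing cleavage products just as it registers dissociating ligand. Crowded subunits can assemble into active nuclease, so binding could look tens of times too weak. I'll halve the coupling concentration across about six surfaces and measure both native ligand and an HPLC-verified non-cleavable analogue. I'll report the native KD's low-density plateau, checking that the analogue stays constant and agrees. If signal vanishes first, I'll give an upper bound. If the analogue varies, I'll investigate transport or avidity. With evidence from just one protein, I can't assume a correction factor.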